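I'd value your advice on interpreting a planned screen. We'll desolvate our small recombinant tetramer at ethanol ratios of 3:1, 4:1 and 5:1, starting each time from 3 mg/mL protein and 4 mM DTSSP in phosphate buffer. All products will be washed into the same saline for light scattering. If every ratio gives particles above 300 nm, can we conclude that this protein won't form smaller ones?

Reply: Residual ethanol can distort scattering measurements through viscosity, but washing everything into one saline deals with that. Notice, though, that every condition lets a bonding agent work while the particles are forming. Such an agent can probably capture collisions that would otherwise leave no trace, so the final size reflects the treatment as well as the material.

Your screen varies the ethanol ratio, which tends to matter little, while holding DTSSP at a level that may inflate every sample. Uniformly large particles would look like a limit of the protein, and you might abandon a perfectly good one.

So no, that conclusion wouldn't follow. DTSSP in the desolvation mixture can make particles larger the more you add, and you need a baseline formed without it. Run a 4:1 batch with protein alone, pellet it at 15,000 × g for 15 minutes, and sonicate it into amine-free buffer. Crosslink there with 5 mM DTSSP for an hour at 4 °C, quench with Tris, and wash like the others. If it is smaller and recovery is good, make your particles that way.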